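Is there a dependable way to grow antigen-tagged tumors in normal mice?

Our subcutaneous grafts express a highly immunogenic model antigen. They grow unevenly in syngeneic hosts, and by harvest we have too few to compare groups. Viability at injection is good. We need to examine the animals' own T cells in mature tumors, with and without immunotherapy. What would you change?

I would deplete CD8 cells once, on the day you implant. Their initial attack can reject even a large inoculum, and lifting it can let the entire cohort grow tumors.

It may sound as though you would miss priming and end up with a few bystanders. In practice, expect the population to rebound in roughly three weeks and fill the tumor with cells carrying exhaustion markers. Continued antigen supply is the likely reason.

Pick a validated depleting antibody, commonly 2.43, bearing in mind that recovery may vary by clone. Give 200 µg intraperitoneally when you inject 2.5–5 million cells subcutaneously. Do not repeat it, and handle all groups identically apart from undepleted controls.

Test blood after a few days and then every week, with a CD8 stain that still binds in the presence of your depleting clone. Collect tumors or begin treatment near week three. Postpone within humane limits if the cells have not returned.

At collection, combine an antigen multimer with PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67. CD44-positive cells lacking CD62L should dominate. Add CD4 and Foxp3, as regulatory cells can be a sizable minority. Report the proportion of mice with tumors and CD8 cells per gram, and assay interferon gamma after peptide stimulation before calling anything dysfunctional.

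For your immunotherapy arms, it is essential to treat undepleted mice in parallel, compare responses and measure the residency marker CD103 on tumor-specific CD8 cells in each group. Restored numbers do not guarantee restored responsiveness. Temporarily disrupting the response to implantation can stop radiation plus anti-CTLA4 from curing tumors, though beginning that regimen three weeks after anti-CD8 has not been examined.

The evidence is thin across models, so run an isotype-controlled pilot of take, growth and infiltration. Leave depletion out for reliable lines and for work on initial priming, spontaneous rejection or early time points.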